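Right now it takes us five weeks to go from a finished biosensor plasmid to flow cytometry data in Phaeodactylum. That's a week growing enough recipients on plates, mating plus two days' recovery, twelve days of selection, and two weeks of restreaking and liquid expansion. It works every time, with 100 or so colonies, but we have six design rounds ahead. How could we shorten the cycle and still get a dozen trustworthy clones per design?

You should be able to reach about three weeks by having recipients ready and dropping the restreak. I'd leave mating and recovery alone, since they work.

- Start recipient plates weekly from a maintained liquid culture, or during cloning, and transform finished plasmids straight into donor cells carrying the helper. This saves most of the first week. If your stock's bacterial load is low, include 5% LB in the ½×L1 recipient plates. It speeds growth and gives more exconjugants per cell, so four days may be enough.
- Inspect selection plates under a dissecting microscope from day eight and pick around day ten. Include small colonies to avoid favouring low expressers.
- Pick 24 well-separated colonies directly into 200 µL selective medium in a 96-well plate, kept humid and illuminated. The surplus should leave you a dozen good ones.
- Run cytometry after five to seven days, since 10,000 events needs very little culture. Split off a backup first, and gate on chlorophyll fluorescence to exclude leftover E. coli.

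Measure at similar densities and the same time of day, with empty-vector and reference sensor lines on every plate. Exclude wells for poor growth or contamination, but not for weak responses. Bimodal wells may reflect mixed clones or variable episome expression.

In the first round, also take the same clones through your old workflow. If the responses agree, restreak only the winners from then on. If they don't, add one three- to four-day liquid passage before measuring.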